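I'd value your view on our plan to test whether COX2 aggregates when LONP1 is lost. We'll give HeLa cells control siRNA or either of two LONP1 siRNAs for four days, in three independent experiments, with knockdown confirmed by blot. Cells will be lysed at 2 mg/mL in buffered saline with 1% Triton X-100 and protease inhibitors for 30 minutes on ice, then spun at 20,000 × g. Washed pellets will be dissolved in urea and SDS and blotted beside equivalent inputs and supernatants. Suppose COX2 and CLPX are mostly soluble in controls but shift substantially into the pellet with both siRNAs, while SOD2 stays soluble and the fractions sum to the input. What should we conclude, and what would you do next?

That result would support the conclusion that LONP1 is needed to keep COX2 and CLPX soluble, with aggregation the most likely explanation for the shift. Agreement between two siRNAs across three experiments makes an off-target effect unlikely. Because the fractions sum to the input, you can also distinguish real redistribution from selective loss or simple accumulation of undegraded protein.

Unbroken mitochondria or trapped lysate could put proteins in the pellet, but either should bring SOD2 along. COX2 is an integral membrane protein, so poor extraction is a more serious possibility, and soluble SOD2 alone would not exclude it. The controls show only that Triton extracts it from healthy mitochondria, and CLPX, a matrix protein, could sediment for a different reason. I should therefore hold back on aggregation for COX2 and ask what else survives so gentle a lysis. Resistant aggregates would, but so might loose assemblies and partly dissolved membrane from depleted cells. Any of these could replicate well and sum to the input.

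Mechanical force offers a way to separate them, since weakly held material should disperse more readily. Before studying mechanism, divide each Triton lysate and sonicate one half in short pulses on ice, then spin both halves alike. This has to precede the spin, because urea and SDS will dissolve either kind of pellet. Use CLPX to check that resistant material survives the treatment.

If the extra COX2 still pellets, you have support for aggregation. If it dissolves while CLPX stays put, call it sonication-sensitive material of uncertain folding. Until then, claim only that LONP1 depletion reduces its extractability.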